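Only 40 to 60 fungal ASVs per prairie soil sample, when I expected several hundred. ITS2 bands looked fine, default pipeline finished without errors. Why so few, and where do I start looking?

Most likely you're losing reads during processing, since 40 to 60 ASVs is very low for prairie soil. Start by tabulating reads per sample from raw files through trimming, filtering, merging, chimera removal and taxonomy, then look for the biggest drop.

1. Losses at filtering or merging suggest unsuitable length settings or poor read tails. ITS2 varies in length, so in DADA2 use truncLen=0, minLen=50 and maxEE=c(2,5). Quality can also collapse mid-read in particular taxa, which then drop out. If losses persist, cut those tails before filtering with Trimmomatic in paired-end mode (SLIDINGWINDOW:5:20), and see whether more genera appear. If merging remains poor, use the trimmed forward reads alone.

2. Heavy losses at chimera removal suggest leftover primers. Remove both primers and their reverse complements with cutadapt, then rerun.

3. Low counts from the start mean insufficient depth. A few thousand reads will miss many taxa. Pseudo-pooling helps, but you may need to resequence, aiming for 30,000 or more per sample.

4. Losses at taxonomic filtering suggest plant DNA or the wrong reference. Use the UNITE release covering all eukaryotes, and BLAST a few abundant discarded ASVs.

If plenty of fungal reads survive and rarefaction curves flatten, suspect too little amplifiable template, which can still give good bands. Compare neat and 1:10 extracts by qPCR, then dilute if inhibited or re-extract if DNA is scarce. Test any changes on three or four samples first.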